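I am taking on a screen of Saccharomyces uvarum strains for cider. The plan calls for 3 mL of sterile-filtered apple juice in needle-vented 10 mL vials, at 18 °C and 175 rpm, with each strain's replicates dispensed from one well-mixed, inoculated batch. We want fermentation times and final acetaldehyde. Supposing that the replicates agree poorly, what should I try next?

Uneven inoculation is the obvious suspect, but replicates drawn from one mixed batch should start alike. That leaves me looking at a thin layer of liquid in constant motion beneath a vent. Agitation carries gas into a liquid as well as stirring it, and a tiny culture may be sensitive to small differences in how much arrives.

If our vials take up oxygen unevenly, shaking harder could make matters worse, and I might blame the strains for erratic behaviour or high acetaldehyde. With S. cerevisiae in grape must, shaking can worsen repeatability, probably for this reason. A shaken 3 mL performs worst, with excessive acetaldehyde and acetic acid behind ordinary mean CO2 curves, while a static 5 mL performs best.

Even for wine the reports conflict, and for another species in apple juice this is only a suspicion. I'll try 5 mL left still, alongside shaken 5 mL and 3 mL fills, using four strains and six replicates of each. After confirming that residual sugar is below 1.5 g/L, I'll compare within-strain coefficients of variation for times and end products, and move to static vials if they come out lowest.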